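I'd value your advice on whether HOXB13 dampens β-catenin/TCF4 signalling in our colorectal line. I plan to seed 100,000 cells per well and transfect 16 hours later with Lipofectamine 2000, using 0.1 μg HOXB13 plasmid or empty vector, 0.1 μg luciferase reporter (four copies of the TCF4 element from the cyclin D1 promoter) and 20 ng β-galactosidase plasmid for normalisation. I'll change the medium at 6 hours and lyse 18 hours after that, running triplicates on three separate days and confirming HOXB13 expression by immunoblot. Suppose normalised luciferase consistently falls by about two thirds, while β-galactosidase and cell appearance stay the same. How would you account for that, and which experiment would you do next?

Let's start with what goes into the well. We have 0.22 μg of DNA, a modest load for 100,000 cells. Each 0.1 μg is roughly 20 billion plasmids, of which perhaps hundreds to thousands reach a transfected nucleus. Could the HOXB13 plasmid simply be competing for transcription machinery? The empty vector matches the DNA and promoter load, and a general shortage big enough to remove two thirds of luciferase should also pull down β-galactosidase. That stays level, so competition and toxicity are unlikely.

Next we can set the clocks side by side. HOXB13 should appear within roughly 6 to 8 hours, leaving about 16 hours to act. Luciferase turns over in roughly 3 hours, so it has time to follow. β-galactosidase lasts a day or more and could understate a late general shutdown, but both enzymes start from zero and most accumulates after HOXB13 appears. A threefold general drop would still show, provided the β-galactosidase assay is in its linear range.

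That leaves the question of where HOXB13 acts. As a DNA-binding protein, it could repress the reporter through its minimal promoter or backbone. Nothing here points that way, but one control will distinguish it.

Our likeliest reading is that HOXB13 does dampen β-catenin/TCF4-dependent transcription, to about one third of control. Next we should repeat the experiment with intact and TCF-site-mutant reporters side by side, using roughly 10, 30 and 100 ng of HOXB13 plasmid with total DNA held constant. We expect dose-dependent repression of the intact reporter and little change in the mutant. In sorted transfected cells, we can then measure AXIN2 and MYC transcripts and blot for TCF4 and β-catenin. A fall in either protein would suggest control of its abundance, whereas unchanged levels would point towards localisation, complex formation or DNA binding.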